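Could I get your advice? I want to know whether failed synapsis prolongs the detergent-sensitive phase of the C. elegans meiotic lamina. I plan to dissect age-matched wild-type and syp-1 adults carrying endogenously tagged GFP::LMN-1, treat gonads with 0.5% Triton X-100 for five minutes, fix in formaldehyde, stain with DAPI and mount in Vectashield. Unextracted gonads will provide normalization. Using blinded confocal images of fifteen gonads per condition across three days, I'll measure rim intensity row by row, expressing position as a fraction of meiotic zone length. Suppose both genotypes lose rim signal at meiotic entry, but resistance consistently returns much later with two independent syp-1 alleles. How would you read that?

Rim fluorescence after Triton reports how much tagged lamin stays at the nuclear periphery, so a dim rim could reflect either easier extraction or less lamin to begin with. The unextracted gonads separate these possibilities, since lower abundance in syp-1 would appear there too. The tag might itself loosen the lamina, but both genotypes carry it, and the wild type shows that tagged lamin can regain resistance.

Uneven detergent access or general fragility could also alter the signal. Neither would readily produce loss at the same landmark in both genotypes followed by consistently different recovery points across days. Extra apoptosis in syp-1 could disrupt some laminae, but it should affect scattered nuclei around late pachytene rather than a continuous stretch extending from meiotic entry. A background mutation is unlikely to be shared by two independent alleles.

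The position scale deserves more thought. Failed synapsis extends the region of clustered chromosomes, so aligning gonads by the end of the transition zone could hide the effect. Using the whole meiotic zone avoids this. A shorter mutant zone could make an unchanged recovery point look later, but a large shift would require substantial shortening, which would be evident in the rows already counted. Distance is also not a calibrated clock, because nuclei may move at different speeds, so the result does not give a delay in hours. If synapsis failure had no effect, the normalized profiles should fall and recover at roughly the same places.

The result can be read, with fairly high confidence, as showing that failed synapsis extends the detergent-sensitive phase over more of meiotic prophase. That fits persistent early prophase signalling, although it does not establish the mechanism or a direct action of SYP-1 on lamin. The risk of an artefact appears low, and the experiment should go ahead as planned.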